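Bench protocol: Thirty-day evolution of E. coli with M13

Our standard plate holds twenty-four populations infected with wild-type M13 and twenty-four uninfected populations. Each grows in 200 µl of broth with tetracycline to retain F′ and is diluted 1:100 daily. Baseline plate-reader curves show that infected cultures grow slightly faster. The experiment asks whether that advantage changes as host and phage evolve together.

1. Grow uninfected ancestor overnight from frozen stock before every transfer, using the same broth. Returning to the freezer keeps it from evolving.
2. Dilute it 1:100, then add 2 µl to 196 µl broth and 2 µl of yesterday's whole culture. This is the essential step. Without fresh hosts, most wells can lose M13, probably through imperfect inheritance. Neither tetracycline nor the early growth advantage ensures retention.
3. Adjust the ancestor's dilution if the overnight densities differ, aiming for about 1% of transferred cells. Large additions displace evolving hosts. The minimum effective amount is unknown, so pilot anything lower.
4. Give uninfected populations the same addition, so that both treatments experience equal gene flow.
5. On every fifth day, including day thirty, filter a sample from each well and spot 2 µl on a 0.7% agar overlay containing ancestor. Wells can stay fast after losing phage, and controls can become contaminated.
6. Follow blank spots with phage-gene PCR on the cultures, since genomes can persist without yielding virions. Positive spots establish production, but not how many cells are infected.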